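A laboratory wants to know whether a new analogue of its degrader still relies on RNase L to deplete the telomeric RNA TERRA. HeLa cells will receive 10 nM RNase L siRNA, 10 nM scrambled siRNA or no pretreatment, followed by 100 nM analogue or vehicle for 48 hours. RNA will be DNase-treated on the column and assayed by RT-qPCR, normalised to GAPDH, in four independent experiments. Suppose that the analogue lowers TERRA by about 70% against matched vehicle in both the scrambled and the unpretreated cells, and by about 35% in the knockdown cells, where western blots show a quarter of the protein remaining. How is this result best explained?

Let's put the remaining enzyme beside the remaining effect. We have a quarter of the RNase L but half of the depletion, which might suggest a second mechanism. However, percentage depletion is not proportional to enzyme activity, so we need to convert it to rates.

TERRA turns over in hours, so by 48 hours we can treat it as roughly at steady state, with its level set by synthesis divided by total decay. Call normal decay 1. To bring TERRA down to 30%, total decay must rise to about 3.3, so the analogue adds 2.3. If that added rate scales with RNase L, a quarter of the protein supplies about 0.58. We then predict a level of 1 divided by 1.58, or 63%, which is a 37% drop against the 35% observed. The closeness is partly luck, since westerns are approximate and the enzyme must dimerise, but we have no sizeable leftover effect to explain.

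Could transfection itself be shifting TERRA or GAPDH? To account for this result, it would have to change the analogue-to-vehicle ratio about twofold, from 0.30 to 0.65. A general shift in either transcript cancels against matched vehicle, and scrambled siRNA gives the same 70% depletion as no pretreatment, so transfection is not blunting the response. An off-target effect peculiar to the RNase L siRNA remains possible, but at 10 nM it is a much less likely explanation than the measured loss of the very enzyme the compound was built to recruit.

Our best reading is that the analogue still relies on RNase L, and that the residual 35% depletion comes from the protein that survived knockdown. We need no second pathway, although a partial knockdown cannot exclude a small one. If the laboratory wants to establish complete dependence, a knockout should abolish the depletion and re-expressing RNase L should restore it.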